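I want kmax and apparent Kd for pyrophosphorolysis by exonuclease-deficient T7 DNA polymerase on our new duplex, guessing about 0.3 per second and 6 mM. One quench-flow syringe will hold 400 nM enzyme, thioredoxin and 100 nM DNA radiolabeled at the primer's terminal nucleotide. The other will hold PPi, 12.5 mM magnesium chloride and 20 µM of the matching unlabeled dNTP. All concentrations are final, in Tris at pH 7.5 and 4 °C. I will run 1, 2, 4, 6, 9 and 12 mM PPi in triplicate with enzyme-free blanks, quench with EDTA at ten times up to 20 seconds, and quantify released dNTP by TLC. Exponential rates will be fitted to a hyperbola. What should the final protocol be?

At the guessed constants, my rates should run from about 0.04 per second at 1 mM PPi to 0.2 at 12 mM. Twenty seconds covers only about 60 percent of the slowest reaction, but that is workable with a shared amplitude if the faster curves reach a common endpoint. Enzyme is in fourfold excess, so I should see a single turnover. Unlabeled dNTP exceeds released label at least 200-fold, making reincorporation of label negligible, and the blanks cover nonenzymatic background.

The hyperbola also requires that the PPi I pipette is still dissolved when it meets the enzyme. With equal-volume mixing, my top syringe would hold 24 mM PPi and 25 mM magnesium, sitting through an entire time course. Magnesium pyrophosphate is poorly soluble, and I think precipitation is likely there, possibly at the middle concentrations too. The rates would flatten and give a convincing but falsely low Kd and kmax. Neither triplicates nor blanks would expose this.

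Keeping the two apart until mixing limits the opportunity to 20 seconds, and preincubating with magnesium should be tolerable because the enzyme lacks exonuclease activity. I cannot be sure that the mixture stays clear even that long. Chelation will also leave little free magnesium at 12 mM PPi, which could bend the curve independently, but raising magnesium throughout would encourage precipitation.

I will therefore move all the magnesium to the enzyme and DNA syringe, at 25 mM before mixing, and load the other with dNTP and PPi adjusted to pH 7.5. Before the full series, I will pilot 12 mM PPi at 12.5 and 18 mM final magnesium, comparing rates and watching unlabeled mixtures for turbidity over 20 seconds at 4 °C. If they stay clear and the rates agree, everything else proceeds as planned. Otherwise I will step down to the highest PPi that passes, reporting only kmax/Kd if that range shows no real curvature.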